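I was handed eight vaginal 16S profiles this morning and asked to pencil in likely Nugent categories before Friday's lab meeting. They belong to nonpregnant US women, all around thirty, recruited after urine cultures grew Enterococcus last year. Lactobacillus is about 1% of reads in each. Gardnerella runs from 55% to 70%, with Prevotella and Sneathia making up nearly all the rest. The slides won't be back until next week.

Few Lactobacillus reads can accompany either a low or a high score, depending on what else is there. If Enterococcus or Staphylococcus dominated these swabs, I would expect 0–3 despite arithmetic pointing to 4–6. But the Enterococcus was in last year's urine, and my vaginal profiles are dominated by Gardnerella, so I can add points normally.

I allow three or four for sparse lactobacilli and about four for plentiful small Gram-variable or Gram-negative rods. That puts all eight in the 7–10 category, which I'll enter as my prediction pending the slides.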